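Calipers are supposed to tell how large a tumor is. In a mouse's cheek, I read today, they also grip the surrounding muscle, and can report a respectable volume where there is hardly any tumor. Imaging is needed to separate the two. A reassuring total can consist mostly of something other than the thing wanted.

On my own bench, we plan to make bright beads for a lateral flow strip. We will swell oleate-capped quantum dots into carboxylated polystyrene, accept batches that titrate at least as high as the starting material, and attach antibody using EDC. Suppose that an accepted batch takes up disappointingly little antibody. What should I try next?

Our acceptance test resembles those calipers, with reactive carboxyls as the tumor and all other titratable groups as muscle. Trusting it, I would assume that sites were plentiful and waste antibody on larger doses.

There is also a true loss here. The dots end up at the surface, probably bound to its carboxyls, while their oleate apparently adds to the titration. A batch can pass with just a third of its original coupling capacity.

My next experiment should therefore count accessible sites on the loaded beads, beside unloaded ones. I'll incubate them in 3 mM toluidine blue at pH 8 for 20 minutes, wash until clear, desorb in 1% SDS for 30 minutes, and read the supernatant at 632 nm. After correcting for recovered dry mass, I'll rank batches by that result and optimize antibody input separately on the best.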